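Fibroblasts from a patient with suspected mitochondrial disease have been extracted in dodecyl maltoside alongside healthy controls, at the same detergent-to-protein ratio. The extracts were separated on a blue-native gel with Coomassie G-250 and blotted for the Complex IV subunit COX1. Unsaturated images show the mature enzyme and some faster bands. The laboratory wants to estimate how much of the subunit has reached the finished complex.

Bands on a native blot arise because one subunit can belong to particles of several sizes. Detergent frees those particles from the membrane, bound Coomassie makes them negatively charged, and the gradient sorts them. The antibody then reports roughly how much subunit lies at each position. Provided the particles survive this handling, each band's share of the signal approximates its share in the extract.

That condition can fail for ATP synthase, whose F1 portion may be dislodged from Fo by the dye and mistaken for an intermediate. Measuring its assembly calls for high-resolution clear-native PAGE. Here, however, the probe is COX1. Released F1 contributes nothing to that signal, and blue-native PAGE is suitable for immunoblotting Complex IV.

The existing blot can therefore be analysed as usual. Subtract background, add up the COX1 signal in mature Complex IV and any larger assemblies containing it, and divide by total COX1 in the lane. Compare this semi-quantitative fraction between patient and controls. A reproducibly lower value, with accumulation of smaller species, would support an assembly defect.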